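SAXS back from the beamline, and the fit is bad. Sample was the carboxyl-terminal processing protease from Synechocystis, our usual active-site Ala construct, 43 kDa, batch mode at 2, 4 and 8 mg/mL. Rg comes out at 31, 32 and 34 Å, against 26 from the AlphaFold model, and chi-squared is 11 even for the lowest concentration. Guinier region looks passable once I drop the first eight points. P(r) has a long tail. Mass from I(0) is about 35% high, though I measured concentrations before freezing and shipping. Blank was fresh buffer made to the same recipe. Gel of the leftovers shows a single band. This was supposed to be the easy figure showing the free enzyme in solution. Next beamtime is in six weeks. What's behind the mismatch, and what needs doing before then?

Your best bet is a small amount of aggregate, probably from freezing and shipping. The discarded low-angle points, long P(r) tail and high mass all fit, and an SDS gel would miss it. The rise in Rg with concentration suggests some reversible association too. I would request SEC-SAXS now and leave these curves out of the figure.

The protein may also really be more open than the model, since the PDZ domain in this family is mobile and AlphaFold may have picked a compact state. That would raise Rg but not mass, so it can't explain everything. The fresh buffer is a lesser suspect, as mismatch mainly distorts high angles.

First, estimate mass from the volume of correlation or Porod volume, which need no concentration, and remeasure A280 on the leftovers. A mass still well above 43 kDa supports larger species, while one near 43 points to concentration error and makes an open conformation more plausible. Check that the model matches your construct, including the tag and disordered ends.

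Then compare fresh and freeze-thawed protein by DLS and SEC-MALS at 2 and 8 mg/mL. Large material appearing only after thawing implicates freezing, so ship at 4°C if a trial confirms it keeps. A main-peak mass that rises with loading means self-association, so try 300 mM salt and less protein. Get an intact mass and look for bound peptides too, because inactive proteases can retain substrates and yours may not be free enzyme.

For beamtime, repurify by SEC shortly beforehand, spin on site and inject about 50 to 100 µL at 5 to 8 mg/mL, with 2 to 3% glycerol to limit radiation damage. If only batch is available, run 0.5 to 3 mg/mL against the actual dialysis buffer. Should a clean 43 kDa peak still give an Rg near 30 Å, fit it with a mobile PDZ domain in MultiFoXS or EOM, and that becomes your figure.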